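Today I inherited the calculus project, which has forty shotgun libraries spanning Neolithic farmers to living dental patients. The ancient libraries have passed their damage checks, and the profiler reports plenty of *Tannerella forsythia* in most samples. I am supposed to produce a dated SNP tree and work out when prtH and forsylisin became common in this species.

Ordinarily I would map everything to *T. forsythia*, but that reference also attracts reads from *Candidatus* Tannerella abscondita. This sister species is frequent in ancient calculus and lacks both genes. If it dominates my older samples, I will get inflated SNP counts and date an acquisition that never happened.

So I need species assignments first. I will assemble and bin each library separately, requiring at least 50% completeness and less than 10% contamination. I will add ancient and modern genomes from throughout *Tannerella*, run dRep at 95% average nucleotide identity, and check the clusters against trees from universal and species-derived markers. Plotting genome quality beside the trees should reveal any grouping by quality.

Then I can map against all cluster representatives together, flag mixtures, and analyze each species through time. Libraries that fail to assemble get provisional labels.

I must not sort species by the two genes themselves. Forsylisin assembles unreliably, so I will check every absence against the reads. Both genes occur in ancient *T. forsythia*, so there may be no rise to date.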